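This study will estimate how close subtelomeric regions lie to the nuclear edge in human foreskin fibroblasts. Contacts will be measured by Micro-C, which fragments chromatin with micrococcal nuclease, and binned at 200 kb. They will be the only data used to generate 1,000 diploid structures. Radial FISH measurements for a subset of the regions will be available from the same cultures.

Model construction will retain low-probability contacts between chromosomes. A conventional filter near 1% could misplace the regions of interest, because in reconstructions from idealized, simulated fibroblast Hi-C these contacts act together to constrain radial position. In that system, a threshold of 0.008 removes too many, and 0.002 recovers the reference arrangement.

The interchromosomal threshold will therefore be specified apart from the intrachromosomal threshold and reduced stepwise to 0.002. Each step will be optimized to convergence. Runs will not be ended early on the strength of satisfied restraints or reasonable intrachromosomal distances, as neither verifies nuclear location.

Because the benefit in simulation may not extend to experimental Micro-C, where the rarest contacts are the noisiest, a second population will end at 0.008 with all other settings unchanged. FISH data will be withheld from both. For each population, modeled radial positions of the probed regions will be compared with the imaged positions.

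Estimates for all subtelomeric regions will be reported from the population in closer agreement with FISH.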